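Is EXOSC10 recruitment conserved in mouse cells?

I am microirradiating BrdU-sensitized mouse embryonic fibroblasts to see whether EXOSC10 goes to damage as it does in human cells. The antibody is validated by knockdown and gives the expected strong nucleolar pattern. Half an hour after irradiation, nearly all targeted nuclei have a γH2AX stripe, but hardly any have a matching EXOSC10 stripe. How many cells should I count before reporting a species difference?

Sensitizing, irradiating and staining is the standard routine, but it tends to give false negatives for a protein stored mostly in nucleoli. They outshine the stripe and probably leave little protein available to form it. Counting more cells cannot correct that, and human cells have the same difficulty.

Try releasing EXOSC10 with actinomycin D for one hour before you fire the laser. The HeLa dose is 40 nM, and even there the benefit is only described qualitatively, so titrate around it in your fibroblasts. Choose the lowest concentration that shifts staining from nucleoli to nucleoplasm in undamaged cells. You want to inhibit RNA polymerase I while sparing polymerase II, because blocking the latter impairs recruitment and would hand you another misleading negative.

Then repeat your half-hour experiment, leaving the drug in the medium. Include an irradiated dish without drug and a treated dish without irradiation, as this DNA intercalator may raise γH2AX itself. Score what percentage of γH2AX stripes carry EXOSC10 in 20–30 cells per preparation, over three experiments, before drawing conclusions about species.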